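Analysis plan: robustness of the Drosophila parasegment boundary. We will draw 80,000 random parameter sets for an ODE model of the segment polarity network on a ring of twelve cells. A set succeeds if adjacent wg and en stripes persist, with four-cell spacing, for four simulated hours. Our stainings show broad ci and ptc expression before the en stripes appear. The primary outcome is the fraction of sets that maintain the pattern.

Each parameter set will receive its own starting state. Seeding the stripes and zeroing everything else would let WG activate en before the repressor CN accumulates, which can lower the success fraction severalfold.

1. In one cell with EN and HH at zero, set the derivatives of ci, CI, CN, ptc and PTC to zero. Solve with a root finder from several guesses, since integration may oscillate.
2. Assign the solution to every cell outside the en stripes, including wg cells. These five species stay at zero in en cells.
3. In each repeat, set wg and WG to 1 in one cell, and en and EN to 1 in its posterior neighbor. Everything else, including hh, starts at zero.

We will also run the same sets from the zero background and report both fractions. The gap depends on the equations and sampling ranges, so it must be measured for our model. The report will note that steady state only approximates early expression and that starting nearer the target makes the task easier.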